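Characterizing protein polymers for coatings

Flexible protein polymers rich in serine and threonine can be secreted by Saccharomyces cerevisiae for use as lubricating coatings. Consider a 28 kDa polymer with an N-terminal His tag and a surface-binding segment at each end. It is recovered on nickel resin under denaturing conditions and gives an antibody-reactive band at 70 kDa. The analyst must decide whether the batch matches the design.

Passing the batch on this evidence could mean accepting chains that lack a surface-binding segment. Host proteases readily cut disordered regions, and O-mannosylation can make the remnants migrate more slowly than the whole unmodified chain would. Denaturing nickel capture does not settle the matter, because fragments without tags can copurify. Clusters of native histidines probably explain this, but the evidence is limited. Mutating a suspected cluster would test it, and the risk is lower where none exists.

Base acceptance on the ends of the molecule. First, submit every major band, including the slowest, to Edman degradation. For a construct of N residues and an observed start at residue s, the polypeptide mass is at most about (N − s + 1) × 110 Da. Second, compare anti-tag and anti-polymer blots of versions tagged at opposite ends. Third, inspect a stained gel for small released pieces that blotting may miss.

Periodic acid–Schiff staining and α-mannosidase digestion can reveal glycans, but cannot establish length, and PNGase F leaves O-glycans attached. Until both ends are demonstrated, report the material as possibly truncated.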